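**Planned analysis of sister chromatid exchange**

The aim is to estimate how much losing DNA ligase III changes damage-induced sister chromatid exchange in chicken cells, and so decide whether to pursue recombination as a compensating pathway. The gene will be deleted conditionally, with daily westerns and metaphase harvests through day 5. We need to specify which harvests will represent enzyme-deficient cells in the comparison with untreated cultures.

Deficiency will be defined by loss of plasmid joining in extracts. In this system, joining collapses by days 2 to 3 while the band remains, so selecting band-negative harvests would favor cultures undergoing apoptosis, which begins around day 4. As laboratories' results differ, we will blot and assay identical day 0, 2 and 3 extracts, with day 0 dilutions and ligase add-back. We expect restorable activity loss preceding band loss. Given that pattern, the primary comparison will use cells damaged and harvested on days 3 to 3.5.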